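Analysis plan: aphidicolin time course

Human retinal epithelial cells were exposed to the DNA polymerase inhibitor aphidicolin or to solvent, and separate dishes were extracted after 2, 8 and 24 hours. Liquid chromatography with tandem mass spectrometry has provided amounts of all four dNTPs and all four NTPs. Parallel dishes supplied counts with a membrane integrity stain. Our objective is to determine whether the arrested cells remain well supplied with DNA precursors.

Because aphidicolin reduces consumption without targeting ribonucleotide reductase, we predict that some dNTPs will accumulate. Findings vary between laboratories, so we will test that prediction for each of the four.

We will first compare summed NTPs per intact cell with time-matched controls. Where these agree, we will report R = (treated dNTP/ΣNTP) ÷ (control dNTP/ΣNTP). Where they differ, conclusions will rest on dNTPs per intact cell.

Neither raw amounts nor unchecked ratios will count as evidence of shortage, since cell death lowers the former and rising NTPs lower the latter.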